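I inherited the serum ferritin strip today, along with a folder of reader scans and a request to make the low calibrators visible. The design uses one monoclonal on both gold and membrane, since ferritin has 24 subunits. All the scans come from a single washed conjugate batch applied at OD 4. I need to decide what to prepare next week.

These signals arise when ferritin binds gold in transit and still has sites free for capture. Extra detector could cover those sites, even with 24 subunits, so I can't assume more helps.

I'll cross 0.5, 1, 1.5 and 2 times the minimum salt-stable antibody loading with OD 0.5, 1, 2, 4, 6 and 8 at fixed volume. Using duplicate low-ferritin sera and blanks, I'll pick the strongest stable condition with clean blanks. Evidence from other targets is mixed, favoring anywhere from OD 0.5 to 4–6, so I'll confirm my choice on replicated dilutions.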